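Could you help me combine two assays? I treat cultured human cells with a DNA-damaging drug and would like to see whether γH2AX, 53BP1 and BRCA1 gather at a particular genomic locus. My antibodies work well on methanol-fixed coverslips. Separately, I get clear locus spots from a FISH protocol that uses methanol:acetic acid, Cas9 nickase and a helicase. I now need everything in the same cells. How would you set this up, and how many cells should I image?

Complete the entire immunostain on methanol-fixed cells, secondary included, and only then apply methanol:acetic acid. Starting with the FISH fixative extracts histones. You could lose most γH2AX foci after heavy damage and almost all after mild damage, while faint 53BP1 foci linger and suggest that all is well. Staining that is already in place survives.

1. Fix in prechilled 100% methanol for 5 minutes at −20°C, and wash in PBS.
2. Block with 1% BSA and incubate with primaries overnight at 4°C.
3. Add fluorescent secondaries for one hour at room temperature. Alexa Fluor 488 and 555 are suitable.
4. Refix in fresh, cold 1:1 methanol:acetic acid for 20 minutes at −20°C.
5. Wash three times in PBS.
6. Carry out nickase binding, helicase unwinding and probe hybridization at 37°C.

Resist adding formaldehyde to hold the antibodies on. They stay without it, and crosslinks probably make the DNA harder for Cas9 to reach.

Expect about your usual number of foci, so start with roughly 50 cells per condition per replicate and revise once you know the variance. Contrast may be unchanged or up to about threefold lower, and measured colocalization can slip. Choose segmentation thresholds from fully processed coverslips, and never compare a condition from this protocol with one from your old images.

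Please verify this in your own hands, since the evidence is slim and other labs have had mixed success. For each antibody, compare methanol alone, acid before staining and acid after staining at 0, 1, 10 and 100 μM etoposide for two hours. Acid after staining should give the methanol-only dose response, and low doses expose losses best. Include H2B, which should follow the DNA stain; a diffuse peripheral signal suggests extraction. Recheck counts after the whole FISH procedure. Weakly bound proteins may be lost even in methanol, and primary cells, tissues and heat-denaturing FISH remain untested.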